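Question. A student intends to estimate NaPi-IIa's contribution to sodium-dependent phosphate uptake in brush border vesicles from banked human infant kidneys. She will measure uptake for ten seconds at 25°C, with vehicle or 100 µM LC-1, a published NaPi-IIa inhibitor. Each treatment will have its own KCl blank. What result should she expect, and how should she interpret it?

Model answer. Phosphate sticking to membranes and filters is the obvious worry, but the KCl blanks remove that background.

The less visible assumption is that a compound acts on just one member of a protein family. Relatives share chemistry, so they often share inhibitors, and the measured change then combines their roles. In bacteria, aminooxyacetate is used against an enzyme that produces hydrogen sulfide, yet it can increase release of the gas, probably by stopping related enzymes that use sulfide up.

The direction of the error thus depends on what the relatives do. NaPi-IIb and NaPi-IIc move phosphate the same way as NaPi-IIa, so inhibiting them enlarges the apparent effect. She should expect to lose around four-fifths of sodium-dependent uptake, whereas NaPi-IIa carries roughly 60% in infants, a figure resting on few kidneys. She would overrate it and overlook its relatives entirely.

LC-1 in fact inhibits all three, so her result is total SLC34 activity, which in humans exceeds the NaPi-IIa share by about 20–40 percentage points. She should split each preparation among vehicle, the selective inhibitor BAY-767 and LC-1, in triplicate at 1% DMSO, titrating both drugs up to 100 µM. The fraction lost with BAY-767 estimates NaPi-IIa, the further loss with LC-1 estimates NaPi-IIb/c, and the residue is non-SLC34 transport.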